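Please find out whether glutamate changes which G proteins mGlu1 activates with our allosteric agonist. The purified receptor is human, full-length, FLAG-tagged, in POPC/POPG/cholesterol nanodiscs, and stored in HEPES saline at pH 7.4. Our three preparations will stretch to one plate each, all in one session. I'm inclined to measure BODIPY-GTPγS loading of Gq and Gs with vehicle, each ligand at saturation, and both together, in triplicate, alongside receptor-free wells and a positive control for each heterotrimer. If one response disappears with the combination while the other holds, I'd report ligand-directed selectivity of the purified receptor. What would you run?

The result I would call selectivity could arise without any change in preference. Each well holds a fixed amount of G protein, and GTPγS loading is essentially a single turnover, so an efficiently coupled partner can reach its ceiling with only a little active receptor. mGlu1 should couple much better to Gq than to Gs. If the combination merely lowered overall activity, Gs could sink into background while Gq still loaded completely. Time could mislead me in a similar way, because Gs exchanges nucleotide fairly quickly alone, and its vehicle wells may catch up with stimulated ones. I don't know that my conditions sit in that range, but positive controls would not rule it out.

Other explanations worry me less. The ligands bind different sites and are saturating, so simple displacement is unlikely. With Gq and Gs in separate wells, they cannot compete for receptor. Receptor-free wells containing the ligands cover compound fluorescence and direct G protein effects, while the positive control will reveal whether Gq loads this probe poorly. One session limits generality, but three preparations still give meaningful replication.

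What separates the readings is whether simply having less active receptor reproduces the combination's pattern. Diluting the receptor tests that with little material, and it has to happen on these plates because there will be no others.

I'll run the planned conditions as continuous time courses and compare background-subtracted initial rates. On each plate I'll also include the allosteric agonist alone at one third, one tenth and one thirtieth of the receptor concentration against both G proteins, dropping to duplicates if material requires it. I'll report ligand-directed selectivity only if, in all three preparations, the combination falls clearly off the curve of Gs rate against Gq rate traced by those dilutions. If dilution mimics it, I'll report a change in overall efficacy.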